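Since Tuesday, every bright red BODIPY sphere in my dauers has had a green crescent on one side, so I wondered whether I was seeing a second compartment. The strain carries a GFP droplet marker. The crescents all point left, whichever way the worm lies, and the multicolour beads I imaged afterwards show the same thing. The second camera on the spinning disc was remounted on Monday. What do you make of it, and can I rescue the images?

The crescents are a registration error between the two cameras, almost certainly from Monday's remount. A real compartment would turn with the worm and wouldn't appear on beads. Your images should be recoverable.

Before anyone touches the camera, take bead stacks across the whole field with the same objective, dichroic, binning and crop that you used for the worms. Fit a transform from the green channel to the red, using Fiji's descriptor-based registration or similar. A simple shift may do, but use an affine fit if the offset varies across the field, and check for a z offset as well.

Test the transform on a second bead field, aiming for an error below one pixel, then apply it to copies of everything acquired since the remount. Don't align on the worm images themselves, because that forces the overlap you want to measure. The crescents should become rings around the red spheres, or overlap them where the droplets are too small to resolve. Redo any colocalisation measurements, although sizes and counts made within one channel should stand.

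Then have the camera realigned, and tell the other users. Until that's done, or if one channel is too out of focus to rescue, acquire both colours sequentially on one camera. A bead image at the start of each session will catch this next time.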